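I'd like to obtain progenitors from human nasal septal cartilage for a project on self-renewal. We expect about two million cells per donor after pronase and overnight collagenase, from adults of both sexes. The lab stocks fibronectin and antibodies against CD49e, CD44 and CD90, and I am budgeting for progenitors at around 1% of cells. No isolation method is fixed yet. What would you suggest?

You want cells defined by what they do over many divisions, but your tools report what is on their surface today. Such shortcuts isolate a rare cell only if its neighbours lack the trait. Otherwise the neighbours make up most of the harvest.

Fibronectin is the natural first choice, yet about half of fresh septal cells can attach within 20 minutes, some fifty times your budget. CD49e staining won't warn you, as it can be almost absent, perhaps because other integrins do the binding or digestion hampers detection. CD44 and CD90 can rise in culture regardless of selection. You could end up describing self-renewal in a largely ordinary population, which grows much like unattached or unsorted cells and hasn't been shown to make better matrix than the unsorted digest.

Use adhesion only as a first step. Reserve some unsorted cells, stain a sample fresh, and expect 350,000–700,000 attached cells per million applied. Experience differs between labs, so count this for each donor. Then plate at low density, isolate individual colonies and test them for sustained proliferation. Clones may have advantages that the bulk fraction lacks.

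To learn whether adhesion contributes anything, grow bulk attached, unattached and unsorted cells from several donors to the same passage. Compare their three-dimensional matrix, and include collagens I and II and differentiation to bone, fat and cartilage, since neither collagen expression nor the multipotency of unattached cells is settled.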